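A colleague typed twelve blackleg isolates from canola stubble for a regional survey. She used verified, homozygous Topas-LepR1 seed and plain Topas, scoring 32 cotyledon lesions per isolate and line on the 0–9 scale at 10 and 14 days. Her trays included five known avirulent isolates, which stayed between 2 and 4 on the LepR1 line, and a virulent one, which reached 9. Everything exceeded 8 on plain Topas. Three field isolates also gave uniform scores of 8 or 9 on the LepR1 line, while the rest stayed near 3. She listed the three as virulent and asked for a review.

Her calls are sound. A high score can mislead when the resistance gene sits in a background that expresses it weakly, as can happen with LepR1 in Westar-derived material. Some avirulent isolates then cause large lesions even while another is held in check. She, however, used LepR1 in Topas, which expresses the gene strongly. Each step of the usual review supports her reading.

1. Check the host. The differential should be homozygous for a single gene in a susceptible background that expresses resistance well, and the seed should be verified because lots sharing a name can differ. Her stock qualifies.

2. Check infection on the parent. Every isolate should exceed about 8 by day 14, or small lesions might merely reflect poor inoculum. All of hers did, so none needs repeating.

3. Check the calibration. Several avirulent isolates should score roughly 2–5 and a virulent one above 8, and these controls set the cutoffs for the gene. Hers leave a wide gap between the classes.

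4. Check the scoring. About 32 lesions on eight seedlings should be read on both dates. Early restriction followed by collapse, or a mixture of resistant and susceptible lesions, would suggest weakly expressed resistance. Her three isolates gave uniformly susceptible lesions.

5. Compare the differential with its parent. An isolate is virulent when disease on a validated line approaches that on the line lacking the gene. Three meet that standard. The other nine were clearly restricted despite causing full disease on Topas, so they are avirulent.

She should submit the list as written, with three isolates virulent on LepR1 and nine avirulent. Testing in a second background would take weeks and resolve no remaining doubt. The report should identify these as cotyledon reactions, since they do not establish how LepR1 cultivars will perform in the field.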